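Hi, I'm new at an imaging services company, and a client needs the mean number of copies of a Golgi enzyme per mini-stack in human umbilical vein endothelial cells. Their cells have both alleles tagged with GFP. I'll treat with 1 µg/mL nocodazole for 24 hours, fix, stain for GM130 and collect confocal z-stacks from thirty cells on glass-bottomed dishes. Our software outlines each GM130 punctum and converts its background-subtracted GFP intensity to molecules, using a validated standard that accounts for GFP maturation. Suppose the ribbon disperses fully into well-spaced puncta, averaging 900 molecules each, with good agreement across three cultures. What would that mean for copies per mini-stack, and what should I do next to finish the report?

Your fluorescence calibration looks sound. Tagging both alleles leaves no unlabelled pool, and the standard accounts for immature GFP. Fixation can dim GFP and the second fluorophore can bleed through, but these are ordinary matters of matching the standard and separating channels. GM130 marks the cis face, so its outline could clip a more distal enzyme, although the offset is small relative to a confocal spot.

Nocodazole does more than scatter the Golgi. Over 24 hours it arrests cycling cells in mitosis, but those round up and are easily distinguished from flat interphase cells. It also lets enzymes redistribute through the ER, so your number describes treated cells. That defines the measurement without invalidating it.

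The harder issue is what the GM130 outline stands for. Removing microtubules disperses the ribbon, but it need not break every connection between neighbouring stacks, which are also held by tethering proteins and membrane bridges. A mini-stack is roughly half a micron to a micron across, and two pressed together could easily be outlined as one punctum. Wide spacing shows that puncta are separate from each other, without showing how many stacks each contains. Even a tidy intensity distribution would not settle this, since consistent pairs would give a single peak. Three cultures would reproduce the same error. If puncta were mostly pairs, the true mean would be near 450, so the missing quantity is the mean number of stacks per punctum.

Read the result as 900 copies per punctum in nocodazole-treated cells, and as an upper estimate per mini-stack. Multiple stacks per punctum are a real risk, though findings on this vary between labs and I cannot say they occur here. Before finishing the report, count the stacks within GM130 puncta by correlative light and volume electron microscopy in identically treated cells, then divide 900 by the mean count.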